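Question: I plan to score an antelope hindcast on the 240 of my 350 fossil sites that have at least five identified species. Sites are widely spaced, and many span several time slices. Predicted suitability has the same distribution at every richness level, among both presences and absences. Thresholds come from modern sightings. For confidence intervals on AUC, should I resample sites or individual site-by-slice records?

Best answer: An interval is only useful around a sound estimate, and yours follows the removal of nearly a third of the sites. Such pruning misleads when what goes differs systematically from what stays. With fossils, rich sites can fall disproportionately in predicted-suitable areas, so dropping poor ones removes easy true negatives and can lower specificity and AUC while raising sensitivity.

That requires a link between richness and the predictions, and you have none in either class. AUC depends only on those two distributions of suitability, which your cutoff preserves.

Go ahead with the 240. Resample whole sites, carrying all their slices together, because records from one site aren't independent. About 2,000 bootstrap draws will do for a 95% interval.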